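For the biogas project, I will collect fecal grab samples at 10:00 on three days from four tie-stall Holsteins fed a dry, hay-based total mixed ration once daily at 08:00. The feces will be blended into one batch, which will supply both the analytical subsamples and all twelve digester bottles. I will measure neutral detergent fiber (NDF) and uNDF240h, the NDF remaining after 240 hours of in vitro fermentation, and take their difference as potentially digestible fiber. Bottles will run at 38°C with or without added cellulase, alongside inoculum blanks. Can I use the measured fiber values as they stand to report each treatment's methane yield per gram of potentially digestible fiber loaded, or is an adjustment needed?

It helps to trace the material you analyze and the material you digest back to where they part. Fecal composition varies through the day, especially with once-daily feeding, so samples taken only at 10:00 may differ from the cows' daily average. That would matter if you were using uNDF as a marker to estimate digestibility or daily excretion. Here, the subsamples and all twelve bottles come from one blend, so whatever the collection time did to the fiber, it did to both. Your denominator describes what you actually loaded.

An error common to every bottle could still come from the assay. Soil and other insoluble minerals can inflate fecal NDF, but they also persist in the 240-hour residue and largely cancel in the subtraction. Nor does prior passage through the cow require a correction. Feces still contain fiber that was digestible but escaped digestion, and the long incubation measures that remaining pool directly. A dry, hay-based ration gives no particular reason to expect unusual interference.

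Cellulase might release some material that rumen microbes leave behind, but potentially digestible fiber is an operational measure of the starting substrate. Keeping it the same for both treatments is what allows any extra conversion to appear in the yield. Fiber brought in with the inoculum does not belong in that denominator, since the blanks account for its gas.

Finally, methane will also arise from nonfiber organic matter, including whatever the enzyme preparation contributes. That would complicate a claim about how much fiber became methane, but you are reporting each treatment's yield per gram loaded, which makes no such attribution.

Use the measured values as they stand. Divide each bottle's blank-corrected methane by the grams of NDF minus uNDF240h loaded from the blend. I am confident that no adjustment to the fiber values is needed.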